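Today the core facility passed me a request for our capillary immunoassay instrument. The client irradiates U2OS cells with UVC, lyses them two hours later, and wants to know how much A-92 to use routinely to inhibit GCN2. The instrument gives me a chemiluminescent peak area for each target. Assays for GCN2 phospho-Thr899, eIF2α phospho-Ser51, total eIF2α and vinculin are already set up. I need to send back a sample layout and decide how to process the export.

It would be easy to plot the Thr899 peak against dose and report where it bottoms out. However, GCN2 can keep phosphorylating itself at A-92 concentrations that already stop it phosphorylating eIF2α. That happens in the cells, so capillaries will inherit the problem just as membranes do. A flat curve could have me calling the drug inactive, and pushing higher could have me recommending a dose that raises phospho-eIF2α unaided. My decision has to rest on Ser51.

First, I will request twelve conditions: vehicle and five doubling doses from 1.25 to 20 µM, each irradiated and unirradiated. The client should use their usual exposure and keep the drug on during recovery. If space is tight, the unirradiated series stays, since it is what exposes stress from the drug.

Second, I will measure phospho-Ser51, total eIF2α and vinculin within their linear ranges. Spare capillaries can go to Thr899 to confirm that the light activated GCN2.

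Third, I will divide each phospho-Ser51 area by its total eIF2α area. Calling that ratio B for unirradiated vehicle, S for irradiated vehicle and D for an irradiated, treated sample, I get the surviving fraction of the response as (D − B) / (S − B).

Fourth, I will report the smallest dose that puts this close to zero while its unirradiated ratio stays at or below B. A tall Thr899 peak will not disqualify it. If Ser51 turns upward at the top doses, I will flag those as probably excessive.

Finally, I will ask for GCN2 knockdown samples. Not every lab sees the two sites part ways, so we need our own check that drug and knockdown agree on Ser51 and on phenotype. Should PERK, PKR or HRI also be active, the irradiated knockdown gives me the floor to aim for. I will also warn the client that some translation arrest can survive GCN2 depletion and is no reason to add more compound.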